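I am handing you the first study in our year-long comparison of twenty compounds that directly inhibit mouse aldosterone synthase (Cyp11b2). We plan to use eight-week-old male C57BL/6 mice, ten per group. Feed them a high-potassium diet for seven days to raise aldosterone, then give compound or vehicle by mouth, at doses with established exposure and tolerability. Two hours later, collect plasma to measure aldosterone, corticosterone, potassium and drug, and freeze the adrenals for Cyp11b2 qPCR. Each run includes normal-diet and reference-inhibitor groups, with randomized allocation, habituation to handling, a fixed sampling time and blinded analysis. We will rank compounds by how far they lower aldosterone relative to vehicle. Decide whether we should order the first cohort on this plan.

Starting with the mice, a week of high potassium should increase Cyp11b2 in the zona glomerulosa and raise aldosterone, giving us plenty of signal to suppress. If they eat poorly or the induction fails, the comparison with normal diet will reveal it.

Then comes dosing. Handling releases ACTH, which can raise aldosterone, but the mice are habituated, vehicle animals get the same procedure, and allocation and timing are controlled. I see noise there, but little reason for bias between compounds.

Once absorbed, the drug blocks new synthesis. Could hormone made earlier hide that at two hours? From general physiology, steroids are scarcely stored and circulating aldosterone clears with a half-life of tens of minutes or less, so most of the earlier pool should be gone. Exposure is established, and the drug measurement will help explain a weak response.

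Could compensation reverse the effect? Losing aldosterone on this diet could raise potassium and eventually induce more enzyme. That would worry me with repeated dosing, but two hours leaves limited time for it, and potassium is measured. Likewise, Cyp11b2 message may stay flat or rise despite excellent inhibition. That would mislead us if we ranked on qPCR, but we are ranking on the enzyme's product.

Meanwhile, precursors may accumulate, and a poorly selective compound may also inhibit Cyp11b1. Corticosterone is the appropriate glucocorticoid to watch in mice, and it is already included. If precursors or other plasma components seriously masked the fall in the aldosterone assay, the reference inhibitor should expose that by failing to suppress the reading.

Finally, the values enter a comparison spanning a year. Each is expressed against its own vehicle group, with a reference in every run to show drift. Several strong compounds may tie, and the order will describe aldosterone lowering at the chosen doses and time, but that is the comparison you have asked for.

I am fairly confident that the stimulus, timing and endpoint suit direct inhibitors. Order the first cohort on this plan.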